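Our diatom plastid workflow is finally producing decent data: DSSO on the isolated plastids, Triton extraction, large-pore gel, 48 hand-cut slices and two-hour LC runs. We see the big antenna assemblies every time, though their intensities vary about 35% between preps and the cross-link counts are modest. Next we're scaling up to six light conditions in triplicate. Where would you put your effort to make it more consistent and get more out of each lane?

I would put it into the cross-linking and extraction step first. Cross-linked membranes can resist Triton, so your most heavily linked material may be going into the pellet, which could explain both the variation and the modest counts. Split one prep across 0, 0.25, 0.5, 1 and 2 mM DSSO and measure the fraction of chlorophyll solubilised by Triton and by 1% SDS, which can release large assemblies while the links hold them together. Run SDS samples without Coomassie, with 0.1% SDS in the cathode buffer, and treat masses as apparent. The benefit is uncertain in diatoms, so switch only if high-mass MS intensity and cross-link counts improve and that signal depends on DSSO. If recovery is poor throughout, cross-link after mild extraction.

Then fix the timing and the ratios of DSSO and detergent to protein, since chlorophyll content will change with light. Make DSSO fresh in dry DMSO and harvest at the same density and time of day.

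Next, cut the instrument load, because 18 lanes of 48 slices means 72 days of gradients. Quantify with 30 to 45 minute DIA runs, and use a cutting guide, aligning profiles on landmark complexes afterwards. For cross-links, pool the antenna region from several lanes, enrich the peptides by size exclusion or strong cation exchange, and spend your long runs there with stepped HCD.

Process three blocks, each containing all six conditions in random order and a pooled reference. Beforehand, run one extract in three lanes to see how much scatter arises after extraction. If 35% persists, triplicates will only reliably reveal changes of roughly twofold or more, so trade slices for extra replicates.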